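In at least one His-tagged bacterial protein made in E. coli, a minor dimer peak on size exclusion reportedly overtakes the monomer within about three days at 4 °C. Reportedly, only the dimer pool crystallizes, yet protein left at 4 °C gradually loses that ability. Keeping only the main peak of a fresh preparation would therefore miss the crystals. Ageing protein to get more dimer is tempting, but it could waste whatever you set aside.

The likely explanation for the growing peak is slow, reversible exchange, since each isolated pool reportedly regenerates some of the other species. Why stored protein stops crystallizing is unproven. Returning monomer could interfere, or storage could damage the protein through oxidation, clipping or aggregation. Separating it again would not necessarily undo such damage.

By default, work with fresh protein. The first three steps are a workable recipe, though not known to be better than the alternatives.

1. Separate monomer from dimer by size exclusion, and keep both pools, even if one is small.
2. Concentrate each pool and screen it on its own immediately. A concentration of 15–20 mg/mL is workable for this protein.
3. Flash-freeze unused protein in liquid nitrogen instead of refrigerating it. Confirm that a thawed aliquot crystallizes before depending on frozen stock.
4. If you need more dimer, check aged material first. Once you have a reproducible hit, set replicate drops with fresh dimer. Keep a small portion of the same preparation, unseparated or from the monomer pool, at 4 °C for three days. Then separate it and immediately set its dimer in the same condition at the same concentration. If it crystallizes as well as fresh dimer, try ageing a larger portion. If it does worse, skip ageing and make a new preparation.

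This protein's dimer crystallizes in several conditions, and the same purification method yields crystals of its selenomethionine form. A shorter, more protease-sensitive version reportedly gives no crystals. For other proteins or buffers, screen each peak without assuming that the dimer will win or that storage at 4 °C is safe. Set trays straight after purification, and commit protein to ageing only after a small aged sample has matched fresh dimer.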